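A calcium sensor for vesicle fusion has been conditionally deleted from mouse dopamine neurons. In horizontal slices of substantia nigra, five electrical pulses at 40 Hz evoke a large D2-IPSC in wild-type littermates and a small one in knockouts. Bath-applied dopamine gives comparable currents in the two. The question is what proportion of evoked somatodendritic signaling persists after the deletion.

Measure both genotypes in UK14,304 (1 µM, about eight minutes), because each response has two sources. Dopamine neurons normally supply d, while stimulated norepinephrine axons supply n regardless of genotype.

With surviving proportion s and roughly additive currents, the raw ratio is (sd + n)/(d + n), which exceeds s. Although small beside d, n can rival sd.

Activating α2 autoreceptors with the drug drives n toward zero, so the knockout-to-control ratio of resistant amplitudes approaches sd/d = s. Finish each recording with 1 µM idazoxan, since a rebound shows that the drop came from the drug and was not rundown.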